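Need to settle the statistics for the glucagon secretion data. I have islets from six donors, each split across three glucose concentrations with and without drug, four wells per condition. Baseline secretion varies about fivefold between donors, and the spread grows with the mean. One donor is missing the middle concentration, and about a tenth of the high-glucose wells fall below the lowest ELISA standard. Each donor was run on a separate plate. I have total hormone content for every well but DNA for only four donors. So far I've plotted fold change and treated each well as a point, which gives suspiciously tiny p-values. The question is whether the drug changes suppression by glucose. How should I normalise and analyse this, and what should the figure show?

Analyse log secretion with donor as the unit of replication, and test the drug by glucose interaction. Your p-values are tiny because wells were counted as independent, when your n is six.

Divide each well's secretion by its total glucagon content, after checking that the drug doesn't itself change content, and take logs. This handles the growing spread and turns baseline differences into offsets. Skip DNA, which would cost you two donors. Donor and plate are confounded, but that doesn't hurt comparisons within a donor.

For the primary test, average the four log values per condition. For each donor, calculate high minus low glucose with drug, then subtract the same difference without drug. Run a one-sample t-test on those six numbers and back-transform to a ratio of ratios with a 95% confidence interval. Above one means the drug weakens suppression. The missing middle concentration doesn't affect this test. To use all three concentrations, fit a mixed model to the condition means, with categorical glucose, drug and their interaction as fixed effects, and random effects for donor, donor by glucose and donor by drug.

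Don't drop the wells below the lowest standard or set them to zero, since they show the strongest suppression. Re-assay them less diluted if you can. Otherwise, substitute half the lowest standard before normalising, then repeat with the full and quarter values. If the conclusion changes, or those wells cluster in one treatment, use a censored mixed model, for example in brms.

In the figure, plot secretion as a percentage of content on a log axis against glucose, with each donor's points joined, vehicle and drug side by side, and points containing substituted values marked. Add a panel with each donor's paired high to low glucose ratios and the estimated effect with its interval. The first panel matters because a drug that only lowers secretion at low glucose will also appear to weaken suppression.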